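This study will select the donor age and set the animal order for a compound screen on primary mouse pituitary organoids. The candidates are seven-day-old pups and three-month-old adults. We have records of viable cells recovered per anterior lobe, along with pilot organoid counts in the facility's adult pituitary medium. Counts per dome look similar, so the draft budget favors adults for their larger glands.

The order will wait until yield has been measured in two media. The adult formulation suppresses organoid formation by neonatal cells, so the pilot may understate what a pup can supply by more than an order of magnitude.

At least three independent preparations per age will each be divided between facility medium and a reduced version. The latter will retain the supplemented serum-free base, RSPO1, EGF, SB202190 and cholera toxin at current doses, with all other growth factors and inhibitors, including nicotinamide, withdrawn. Domes will receive 10,000 cells and be counted on the same day, before passage.

We will test the age-by-medium interaction with preparation as a random effect. We anticipate a large neonatal gain with stable adult yield, but will check both because support for the recipe is narrow.

For each age and medium, we will calculate:

Donors needed = organoids required ÷ (viable cells per lobe × organoids per cell seeded).

The reduced-medium estimates will be the main basis for choosing an age, and the order will apply only to the medium used to calculate it.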